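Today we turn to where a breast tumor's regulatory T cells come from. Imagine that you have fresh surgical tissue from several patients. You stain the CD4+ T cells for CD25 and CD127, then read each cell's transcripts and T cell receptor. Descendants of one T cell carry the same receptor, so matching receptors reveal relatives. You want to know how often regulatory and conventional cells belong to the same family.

Keep three populations apart throughout the analysis: CD25-negative, CD25+CD127-low and CD25+CD127+. Experience with blood will tempt you to call the last group conventional memory cells. Inside a breast tumor, however, they can carry the activated Treg program, including FOXP3, CTLA4, CCR8 and LAYN.

Think about what that does to your count. Much of the clone sharing with Tregs can involve these cells. Call them conventional, and every such family appears to cross lineages, even if it has no CD25-negative member. Throw them away, and you lose a possible intermediate.

So treat them provisionally as Treg-like, and compare their expression with both neighbors in the same tumor, because few tumors have been examined this way. Use single cells, since bulk RNA cannot tell a mixture from an intermediate state. Then give each patient three Morisita–Horn similarities, one per pair. Identify the clones present everywhere, and calculate what fraction of Tregs have relatives in each other population.

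Finally, remember that kinship cannot tell you which cell became which, and expression does not prove suppression.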